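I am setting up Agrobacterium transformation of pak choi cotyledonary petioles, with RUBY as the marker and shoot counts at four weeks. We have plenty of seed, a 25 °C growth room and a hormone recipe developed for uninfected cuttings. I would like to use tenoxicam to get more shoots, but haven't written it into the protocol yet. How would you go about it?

You are trying to modify a tissue's response to a challenge, so the stage of treatment is a variable in its own right. A dampener may need a head start, and one supplied with the challenge can look inert.

In your close relative, Chinese cabbage, tenoxicam improves regeneration after infection when seedlings germinate on it, but not when it is given at co-cultivation or shoot induction. Defences probably need lowering before the bacteria arrive. I suspect that adding it with the inoculum would likewise miss any benefit in pak choi, but the compound has failed in some Brassica work, so you need to check.

Make 50 µM in the germination medium, with none afterwards, your leading candidate. Run it beside co-cultivation only, shoot induction only and a solvent control, ideally in three replicates of 50 explants. If the pattern carries over, only the germination group should beat the control in shoots per explant. Infection also raises the NAA optimum in Chinese cabbage, so choose your hormone level on inoculated pak choi, keeping cytokinin constant and trying several NAA concentrations above your recipe's.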